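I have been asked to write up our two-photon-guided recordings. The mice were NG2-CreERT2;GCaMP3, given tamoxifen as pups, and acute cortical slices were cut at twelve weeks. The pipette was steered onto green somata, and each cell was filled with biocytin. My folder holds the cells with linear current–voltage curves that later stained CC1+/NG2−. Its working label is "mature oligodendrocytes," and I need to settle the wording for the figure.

Every target was found by native GCaMP3 fluorescence. That signal fades as oligodendrocytes mature, so we probably passed over myelinating cells, even at twelve weeks. Linear curves and CC1+/NG2− staining cannot rescue the label, because differentiating cells already have both. I will write "differentiating (putatively premyelinating) oligodendrocytes, selected by live fluorescence." The evidence for fading is only qualitative, so I will also stain for myelin basic protein (MBP) and inspect thin confocal sections. I will call a cell myelinating only if its filled processes continue into MBP+ sheaths.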